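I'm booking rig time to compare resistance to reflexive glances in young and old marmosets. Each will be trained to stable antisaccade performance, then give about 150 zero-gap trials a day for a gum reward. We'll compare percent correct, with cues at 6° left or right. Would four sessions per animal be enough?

Continued learning is the usual worry with so few sessions, but training to stability largely answers it.

I'm more concerned that you are sizing the experiment around one mean for a process that changes from moment to moment. Repetition makes such a mean precise while leaving its ingredients entangled, and supplies little information about moments that are rarely sampled.

Here the ingredients are capture by the cue, rule lapses and response timing. In macaques, capture can peak in saccades launched around 100 ms after the cue, which zero-gap trials seldom elicit. If marmosets are similar, slower old animals could look well controlled just by responding after the vulnerable period. That is only a suspicion, since the species differs and results are mixed across labs.

Book a pilot first. Let the fixation spot's disappearance permit movement, and mix zero-gap trials with unpredictable gaps of 100 and sometimes 200 ms before the cue. Retain the guesses, adjusting the gaps until cue-to-saccade times span 0–300 ms. Plot accuracy against that interval in sliding 20–40 ms bins, and check for a chance baseline, a dip and a plateau. If they appear, compare ages on recovery to 75% correct, with lapses estimated from each group's plateau alone. That takes several thousand trials per animal, so allow twenty sessions or more.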